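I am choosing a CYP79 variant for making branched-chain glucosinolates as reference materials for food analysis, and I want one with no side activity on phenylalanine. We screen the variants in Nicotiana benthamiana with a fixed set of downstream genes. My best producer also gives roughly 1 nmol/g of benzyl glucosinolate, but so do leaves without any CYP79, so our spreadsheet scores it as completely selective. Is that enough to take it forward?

Host-derived benzyl glucosinolate can disappear when a highly active CYP79 shares the pathway. Your best producer may thus have replaced the background with its own side product, which the spreadsheet would score as zero.

Retest it alongside both the no-CYP79 mix and CYP79D2, an active enzyme that does not take phenylalanine. Use the same downstream genes and strain doses, and record every product uncorrected, with detection limits. For variant mean M and no-CYP79 mean B, enter the side production as a range from max(0, M − B) to M. Yours is about 0–1 nmol/g, apart from sampling error and provided the variant does not increase host production.

If CYP79D2 is comparably productive and leaves no benzyl signal, your variant's peak points to real side activity. Check by offering its microsomes only phenylalanine and measuring the oxime. Support for suppression is still slim, and weaker variants may cause less, so do not subtract CYP79D2 instead. Screen with both the aromatic and aliphatic core sets before calling anything selective.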